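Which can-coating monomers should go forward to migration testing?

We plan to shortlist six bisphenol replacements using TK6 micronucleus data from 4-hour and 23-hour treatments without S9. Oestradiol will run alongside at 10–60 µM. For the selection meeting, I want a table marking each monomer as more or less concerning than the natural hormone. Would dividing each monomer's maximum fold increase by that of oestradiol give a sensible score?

Fix the denominator first. Those treatments leave oestradiol looking negative in TK6, although it does produce micronuclei from 40 µM upwards when exposure lasts 48 hours. You would effectively be dividing by background and telling the meeting that the hormone does nothing.

Set up extra oestradiol and solvent cultures, retaining your 40–60 µM doses. Expose them for 48 hours, wash, and allow 23 hours of recovery with cytochalasin B (4.5 µg/ml) before scoring binucleates. Check in matching cultures without cytochalasin B that relative population doubling exceeds roughly 50%.

I wouldn't automatically do that for all six monomers. We don't know that other oestrogenic chemicals respond late, and the long schedule's rate of misleading positives is uncertain, so you might discard a good candidate. Extend one if something particular points that way, for example a positive following prolonged exposure in a different line.

Drop the ratio, since it would now mix schedules. Shortlist on each monomer's result against its own solvent control, and show oestradiol separately at all three exposure times.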